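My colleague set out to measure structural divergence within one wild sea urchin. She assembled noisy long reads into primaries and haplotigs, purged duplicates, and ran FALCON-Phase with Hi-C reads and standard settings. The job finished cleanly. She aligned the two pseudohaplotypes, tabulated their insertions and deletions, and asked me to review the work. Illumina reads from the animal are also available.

Haplotigs arise where homologous chromosomes differ, so their ends may match nothing on the primary. Default placement discards those ends, potentially tens of megabases, so her table may understate divergence. She should compare Merqury results before and after phasing, pooling both phases. If missing heterozygous k-mers rose appreciably, she should make the placement script report each haplotig from zero to its full length, rerun, and recheck retention, which alone does not prove correct phasing. She should then call variants from unzip-style haplotigs against the phased primary, because pseudohaplotypes share copied sequence.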